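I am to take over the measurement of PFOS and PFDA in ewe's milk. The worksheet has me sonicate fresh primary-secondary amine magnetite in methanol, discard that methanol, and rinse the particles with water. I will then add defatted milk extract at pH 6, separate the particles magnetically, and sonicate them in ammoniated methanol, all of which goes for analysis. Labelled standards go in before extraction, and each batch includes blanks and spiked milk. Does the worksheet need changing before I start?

I will run the worksheet as written. The step that deserves a second look is the discarded methanol, because these particles release long-chain PFAS into organic solvent without any base. Once they have been loaded from milk extract, brief sonication in plain acetone elutes enough to quantify, and methanol and acetonitrile release PFAS too. A sonicated organic wash between loading and elution would therefore send analyte to waste.

Here, though, the methanol is poured away before the particles meet the sample. It cannot contain any PFAS from my milk. After loading there is just one organic liquid, and I analyse all of it. Whether the ammonia or the methanol does the releasing makes no difference to which tube I keep.

I will check the blanks and spiked milk as usual, remembering that a good corrected recovery does not show that every last bit came off. I have no discarded sample wash to investigate, so the preliminary methanol goes to waste and the ammoniated methanol goes to the instrument.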